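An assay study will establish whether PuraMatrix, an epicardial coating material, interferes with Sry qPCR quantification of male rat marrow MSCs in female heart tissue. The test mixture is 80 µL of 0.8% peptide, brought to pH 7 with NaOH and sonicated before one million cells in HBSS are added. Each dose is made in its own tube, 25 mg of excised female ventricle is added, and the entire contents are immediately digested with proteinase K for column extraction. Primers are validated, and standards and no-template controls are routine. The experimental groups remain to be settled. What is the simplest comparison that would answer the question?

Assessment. Interference would appear as a different Sry signal from the same number of male cells when peptide is present. The peptide might trap DNA, obstruct the column or carry through and inhibit amplification. All three act between the tube and the final readout, so one comparison spanning extraction and qPCR captures their net effect. Separating the mechanisms would matter only if a difference appeared.

Cell loss during handling could imitate interference, particularly if a viscous mixture were dispensed from a shared stock. Here each dose is made in its own tube and digested whole, so the input is retained regardless of gelation. Acid or sonication damage is also an unlikely confounder, because both neutralization and sonication precede cell addition. Immediate digestion leaves no time for proliferation, and viability has no bearing on how many Sry copies are present.

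The amount of material is the next consideration. Each dose contains 0.64 mg of peptide, modest beside the several milligrams of protein in 25 mg of ventricle. Its assembled fibers might digest slowly, but any resulting loss is part of the effect under test. The tissue and one million cells should yield DNA within the capacity of a typical column, and that load is the same with or without peptide. Female tissue supplies the relevant background without contributing Sry, while the validated primers and routine controls already cover specificity and reagent contamination.

Two groups are therefore very likely to be sufficient. One receives the stated peptide mixture, one million male MSCs and 25 mg of female ventricle. The other receives the same cells and tissue, with 80 µL of peptide-free vehicle replacing the PuraMatrix. Independently prepared replicate tubes, drawn from one cell suspension, are extracted together and compared as Sry copies recovered per tube. A ratio close to one, with a confidence interval inside the assay's acceptable error, would establish that the coating does not materially interfere at this dose. No further arms are needed.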